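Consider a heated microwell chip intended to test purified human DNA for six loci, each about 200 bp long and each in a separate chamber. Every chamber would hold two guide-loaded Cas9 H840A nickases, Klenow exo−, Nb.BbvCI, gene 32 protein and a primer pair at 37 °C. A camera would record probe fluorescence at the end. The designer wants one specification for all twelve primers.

The specification must cover each primer's 3′ overhang, the portion extending beyond the Cas9-exposed flap into the duplex between the nicks. In a chamber, as in a tube, this chemistry fails to amplify exponentially when overhangs are weak or absent. Standardizing whole-primer melting temperatures can therefore leave chambers dark despite containing target.

Specify a 5′ nicking-site tail, a flap-binding segment and an overhang whose own predicted melting temperature exceeds 50 °C. GC content varies among loci, so calculate all twelve overhangs individually and lengthen any that fall short before loading the chip.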